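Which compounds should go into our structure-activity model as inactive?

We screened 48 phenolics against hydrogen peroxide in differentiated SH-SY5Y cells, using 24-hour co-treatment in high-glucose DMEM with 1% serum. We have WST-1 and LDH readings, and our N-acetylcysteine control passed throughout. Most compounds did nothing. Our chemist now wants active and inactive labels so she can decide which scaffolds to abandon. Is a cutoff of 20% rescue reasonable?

Any cutoff applied now could label real protectants inactive and cost you a useful scaffold. DMEM with 1% serum can conceal rescue that appears in Neurobasal-based medium, even without pretreatment. N-acetylcysteine protects in both, so it passes whether or not you have this problem. Retest before modeling:

1. Differentiate the cells for six days with 10 µM retinoic acid.
2. A day before treatment, switch to phenol red-free Neurobasal-A with 0.4% antioxidant-free B27, antibiotics and no serum. Run your DMEM condition in parallel. If you can afford just one, choose Neurobasal.
3. Titrate peroxide in each medium. The same dose may cost roughly twice as much viability in Neurobasal. Include doses giving matched injury, since heavier damage leaves more room for rescue.
4. Test each compound alone in every medium and differentiation state you use, because toxicity can change with either.
5. Apply compounds and peroxide together for 24 hours. Space concentrations closely, as protective windows are narrow. Include 1 mM N-acetylcysteine and, as a medium-sensitive reference, 5 µM carnosic acid.
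6. Read WST-1 and LDH, with cell-free interference controls. Within each medium, calculate percent protection as 100 × (compound with peroxide − peroxide alone) / (vehicle − peroxide alone), with confidence intervals.
7. Test the compound-by-medium interaction. Significance in just one medium does not establish a difference.

If carnosic acid fails in Neurobasal too, check its stock and the injury level before trusting other negatives. Give your chemist separate labels for each medium, recording the current negatives as "no protection detected in this medium at this injury level."

Support for this effect is limited to one laboratory and one responsive compound, and its cause is unknown, so your paired plates are the local check. Neurobasal will not reveal every protectant and is not known to predict animal results better. Your model will apply only to the cells, medium and insult tested.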